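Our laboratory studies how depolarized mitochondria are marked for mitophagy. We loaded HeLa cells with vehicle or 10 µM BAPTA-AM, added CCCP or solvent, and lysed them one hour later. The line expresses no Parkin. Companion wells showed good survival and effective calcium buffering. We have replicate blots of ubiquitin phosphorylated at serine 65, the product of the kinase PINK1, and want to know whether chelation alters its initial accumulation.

The appropriate analysis follows from what creates and removes the measured signal.

Consider first an experiment that counts surviving mitochondria. In a simple model, their removal rate is k = s × a, where s represents mitochondria-specific steps and a represents general autophagic capacity. Comparing chelator with vehicle gives:

k(chelator)/k(vehicle) = [s(chelator)/s(vehicle)] × [a(chelator)/a(vehicle)].

Slower removal isolates a change in s only when the last factor is near one. BAPTA-AM at 10 µM can push that factor well below one. This is why clearance experiments need a dose at which flux, the LC3-II level with bafilomycin A1 minus the level without it, resembles vehicle.

Now write the balance for phospho-ubiquitin, P:

Change in P = production by PINK1 − nonautophagic removal − autophagic removal.

General autophagy enters through the final term. These cells lack Parkin and were harvested after one hour, so autophagic removal of marked mitochondria is negligible in both groups. Suppressing a term that is already near zero cannot appreciably change P. The usual comparison at 10 µM is therefore appropriate, and no LC3 titration is needed.

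Proceed as follows:

1. Quantify phospho-ubiquitin over the same molecular weight range in every lane, using unsaturated exposures and subtracting background.
2. Divide each value by that lane's total protein signal.
3. Within each replicate, calculate the induced signal, D = P with CCCP − P without CCCP, separately for chelator and vehicle.
4. Form the ratio R = D(chelator)/D(vehicle).
5. Average log R across independent experiments, calculate its confidence interval and transform back to a ratio.

An interval lying below one indicates that BAPTA-AM reduces early phospho-ubiquitin accumulation, while a tight interval around one indicates little effect. As with any drug, attributing an effect to its intended target takes independent support. The result describes the marking step, which is what the laboratory set out to measure.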